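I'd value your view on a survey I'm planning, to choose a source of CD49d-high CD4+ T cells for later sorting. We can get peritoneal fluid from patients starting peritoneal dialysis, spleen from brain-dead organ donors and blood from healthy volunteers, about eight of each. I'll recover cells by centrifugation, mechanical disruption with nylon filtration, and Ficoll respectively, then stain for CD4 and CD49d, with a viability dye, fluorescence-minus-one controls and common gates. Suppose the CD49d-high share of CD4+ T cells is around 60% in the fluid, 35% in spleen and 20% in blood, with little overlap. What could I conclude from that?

Each tissue comes from a different kind of donor, so kidney failure, catheter placement or brain death could contribute to the differences. To explain the whole pattern, systemic effects would have to triple the CD49d-high share in dialysis patients relative to healthy volunteers. Some shift is plausible, but the ranking also fits the expected enrichment of memory T cells, which express more CD49d, in the peritoneal cavity. More importantly, later sorts would draw on these same kinds of donor. Any donor effect is part of the material being chosen, so it does not undermine the choice. It would matter for a claim that location itself causes the enrichment, which would need paired blood.

The different preparations could also skew recovery. However, none uses enzymes that might strip the markers, and the share is measured within live CD4+ cells. Moving from 20% to 60% would require about sixfold preferential recovery, far more than these methods are likely to produce. A normal lymphocyte gate should exclude CD4-dim macrophages.

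The supported conclusion is that, among the sources available, peritoneal fluid from patients starting dialysis is consistently the richest in CD49d-high cells as a share of CD4+ T cells, at about 1.7 times spleen and three times blood. It is the reasonable first choice for an enriched starting population. Total yield is a separate quantity, so viable cell counts are worth recording, as spleen will probably supply more cells if very large sorts are needed.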